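Small fly larvae, stuck after a single extra moult, are easily scored as "rescued" by dietary cholesterol. Their weakened hormone pathway has probably scraped through on leftover enzyme activity, whereas the hormone itself carries them a stage further. The general lesson is that a lenient endpoint makes a partial effect look complete.

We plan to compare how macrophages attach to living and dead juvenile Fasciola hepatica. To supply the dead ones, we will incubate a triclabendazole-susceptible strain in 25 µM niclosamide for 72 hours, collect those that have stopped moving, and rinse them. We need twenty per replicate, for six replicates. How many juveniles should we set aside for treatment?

The calculation rests on a yield judged at an early milestone. Wherever individuals can reach that milestone and go no further, the usable yield is lower than it appears.

- The cholesterol corresponds to niclosamide.
- The single moult corresponds to loss of movement.
- Completed development corresponds to death.

Nearly every fluke should stop moving, suggesting that 120 will do. But many would still be alive, so the comparison could hide a real difference in attachment. With larvae, you can score a later stage by eye. Paralysed and dead flukes both lie still, so they need a different test.

Immobile juveniles can survive for days at around a thousand times the motility IC50, and no correction factor converts stillness into deaths. Run a pilot before fixing numbers, including 40 µM triclabendazole for 72 hours as a killing control. Wash, then stain with 0.5 µg/mL fluorescein diacetate and 4 µg/mL propidium iodide for 20 minutes at 37°C in the dark. Choose a treatment that leaves essentially all animals red without green, allow 120 plus handling losses, and stain a sample of each batch before calling it dead.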